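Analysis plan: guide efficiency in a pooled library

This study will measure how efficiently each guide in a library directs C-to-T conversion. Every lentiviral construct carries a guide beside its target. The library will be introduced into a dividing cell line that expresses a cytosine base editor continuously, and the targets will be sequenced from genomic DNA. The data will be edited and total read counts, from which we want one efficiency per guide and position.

We will base estimates provisionally on days 10–17. Although edits are permanent, a final harvest could understate them: from about three weeks, editing can decline and replicates can diverge, possibly because cells with little editor activity outgrow the rest. High coverage cannot prevent such selection.

Two independent infections, at roughly 800 cells per construct, will be sampled on days 3, 6, 10, 14, 17, 21 and 27. Guides must have at least 100 reads in every sample compared.

Because support for this schedule comes from one cell line, our time course will decide the interval. We will plot mean editing at protospacer positions 4–8 and select consecutive days near the maximum where replicates and neighboring days correlate well. Later days will be excluded once editing or agreement falls, and retained if both hold.

Within each replicate, summed edited reads will be divided by summed total reads over the selected days. Replicates will be merged after checking correlations and mean squared differences. To correct for recombination, each estimate will be divided by the guide's correctly paired fraction, measured in an early sample.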